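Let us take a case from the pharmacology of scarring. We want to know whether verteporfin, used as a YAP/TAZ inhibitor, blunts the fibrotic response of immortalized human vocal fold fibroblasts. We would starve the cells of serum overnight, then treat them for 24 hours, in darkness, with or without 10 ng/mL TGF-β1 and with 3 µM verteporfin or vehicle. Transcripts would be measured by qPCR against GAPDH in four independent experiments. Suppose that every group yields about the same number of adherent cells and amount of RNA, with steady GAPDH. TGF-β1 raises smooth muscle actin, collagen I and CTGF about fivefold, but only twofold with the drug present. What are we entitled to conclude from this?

Your qPCR measures each transcript relative to GAPDH in the cells still attached, so the first alternative to consider is that verteporfin simply makes them sick. It can be toxic at micromolar concentrations, particularly in light. However, you treat in darkness, and toxicity severe enough to remove most of the induction should show up as fewer adherent cells, less RNA or drifting GAPDH. You see none of these. Mild stress remains possible, but general damage is an unlikely explanation. If the drug had no effect on the response, these equally well-preserved cultures would both show fivefold induction.

The other question is what produces the reduction. CTGF, collagen I and smooth muscle actin respond to Smad signalling as well as YAP/TAZ, and verteporfin has other actions, so the same pattern could arise by another route. That limits the mechanistic claim without weakening the observed effect. Your drug-only group will show whether basal expression also falls.

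You can conclude that 3 µM verteporfin substantially blunts the TGF-β1-induced fibrotic gene response in these fibroblasts at 24 hours, without evident cell loss. Taking both figures against untreated vehicle, stimulated expression is about 60% lower, and the rise above baseline is about 75% smaller. This is consistent with YAP/TAZ inhibition, although establishing that mechanism would take something like YAP/TAZ knockdown, and a claim about scarring itself would need matrix or functional measurements.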